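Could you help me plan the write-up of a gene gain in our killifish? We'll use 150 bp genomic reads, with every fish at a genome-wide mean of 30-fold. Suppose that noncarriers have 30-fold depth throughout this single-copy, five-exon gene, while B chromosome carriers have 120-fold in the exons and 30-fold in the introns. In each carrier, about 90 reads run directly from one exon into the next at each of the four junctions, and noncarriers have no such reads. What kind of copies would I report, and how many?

You would report about six extra copies, with the structure of retrocopies. Exon-only excess can mislead when short-read coverage is the only evidence, because duplicates that keep their introns can produce it too. You would also have genomic reads joining the exons directly, in numbers that account for the whole gain, so the usual reading holds. Set out the analysis as follows.

1. Scale the depths. Dividing by the genome-wide mean of 30 gives an exon coverage of 4 in carriers and 1 in noncarriers. Intron coverage is 1 in both groups.

2. Take the carrier-to-noncarrier ratio, R. For the exons, R is 4, which clears the threshold of 3 used to screen out simple duplications.

3. Convert the ratio to copies. For a single-copy diploid locus, the number of extra copies is 2R − 2. That gives six, in addition to the two ordinary copies.

4. Show that the junction counts agree. Two copies give 30-fold depth, so each copy contributes about 15-fold. Six intronless copies should supply roughly 90 reads at each junction. That matches both your count and the exon excess of 120 minus 30, leaving no excess for complete duplicates to explain.

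5. State what the noncarriers show. They have ordinary depth and no direct joins, so the intronless copies are associated with carrying the B chromosome. The two ordinary gene copies account for the intron depth in both groups.

6. Make a figure with the scaled coverage of both groups above the gene model, and mark the read count at each of the four junctions. Readers can then see the amount and the structure together.

Go ahead with the short reads, and write that B chromosome carriers have approximately six retrocopies of the gene, supported by exon depth and direct joins at every junction.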